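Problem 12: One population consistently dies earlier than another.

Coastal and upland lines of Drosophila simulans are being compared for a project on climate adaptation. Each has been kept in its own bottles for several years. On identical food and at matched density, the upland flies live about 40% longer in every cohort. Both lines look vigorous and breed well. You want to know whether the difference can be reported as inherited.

The usual check is another cohort, but any virus persisting in one line will simply reproduce the gap. Fecally transmitted agents such as Nora virus often cause no visible illness. Losing a fraction f of lifespan in one line gives the other an apparent gain of f/(1−f), so a 30% loss would explain your result.

To resolve it, allow at least two generations.

1. Test both lines by RT-qPCR for Nora and, ideally, Drosophila A, C and sigma viruses. Use flies at least three weeks old, a positive control and a host reference gene.
2. If either is positive, give embryos of both three minutes in 3% bleach and two one-minute rinses in distilled water. Agents inside eggs, including sigma, will survive.
3. Restore bacteria through fresh food or cultured commensals, never through feces from untested flies.
4. Retest descendants, handle clean lines separately, and test aged flies from each cohort for reinfection.
5. Compare medians from at least three new cohorts by ANOVA.

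A gap that closes implicates something removable without identifying it. Evidence on Nora's cost is limited and comes from D. melanogaster, so measure it in your species by keeping untreated sublines apart for comparison.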